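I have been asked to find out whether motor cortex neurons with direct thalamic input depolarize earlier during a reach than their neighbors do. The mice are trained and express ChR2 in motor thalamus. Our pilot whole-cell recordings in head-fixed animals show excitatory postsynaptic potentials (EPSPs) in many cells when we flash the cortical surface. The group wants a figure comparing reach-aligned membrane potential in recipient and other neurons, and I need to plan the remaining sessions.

The figure depends on my labels, and a cell can respond to the flash through its neighbors. I need a test of directness that leaves the cortex working during reaches, so I will calibrate onset latency in separate sessions.

My first thought is the slice recipe of tetrodotoxin (TTX) to silence release and 4-aminopyridine (4-AP) to rescue it. But in a living animal under strong light, direct EPSPs survive TTX by itself, presumably because the opsin depolarizes the terminals enough. I would be adding a convulsant for nothing.

First I will record baseline amplitude and onset with 2 ms pulses, single and in short trains, at about 20 mW over a 400 µm spot. Dimmer light could delay direct responses. Then I will put 1 mM TTX on the surface. That is about a thousand times a bath dose, but less might leave deep neurons firing and pass relayed input off as direct. Once current injection fails to evoke spikes, I will repeat the stimuli. A surviving EPSP means connected, and a lost one means no detectable direct input.

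In a few cells, I will check that topical 20 mM NBQX and 30 mM AP5 abolish what remains. I also need histology to exclude opsin-expressing cell bodies in cortex.

With about 15 cells, I can choose the pre-drug latency that best divides the groups, likely around 5 ms. I will apply it to drug-free reaching sessions with the same light, and only then average the traces by group. If latencies overlap badly, I will need TTX after each behavioral recording.

Support for this approach is limited, and weak connections could be missed, so I should try to recover a known laminar pattern. Dimmer light, poorer expression or deeper cells will mean recalibrating. If a known direct pathway fails, I will check light and expression before considering 4-AP.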